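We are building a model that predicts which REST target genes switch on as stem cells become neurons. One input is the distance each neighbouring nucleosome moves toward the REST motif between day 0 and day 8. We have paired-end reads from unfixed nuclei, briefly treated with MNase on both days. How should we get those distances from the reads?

Measure positions from 162–188 bp fragments, omitting the 147 bp class. This follows from how fragments arise. Bound REST sites can protect about 122–137 bp, sometimes more, so a conventional window admits central fragments that pull position estimates inward. Briefly digested nucleosomes often retain linker, so longer fragments isolate the neighbours. Hence, inward shift = day 0 peak-to-motif distance − day 8 distance.

Track 122–137 bp separately, withholding conclusions about identity or REST loss until you have H3 and day-matched REST ChIP. Laboratories report mixed results, so verify both windows by plotting length against position.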